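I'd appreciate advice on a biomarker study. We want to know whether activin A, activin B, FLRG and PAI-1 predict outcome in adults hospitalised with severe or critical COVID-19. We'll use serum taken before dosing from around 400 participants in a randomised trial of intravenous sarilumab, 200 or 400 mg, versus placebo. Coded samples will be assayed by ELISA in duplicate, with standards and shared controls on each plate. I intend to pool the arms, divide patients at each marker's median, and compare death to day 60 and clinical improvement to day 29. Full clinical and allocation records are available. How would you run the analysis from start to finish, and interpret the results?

If I imagine this study misleading me despite perfect duplicates and plate controls, I first suspect something that happened before the ELISA. Platelets release PAI-1 during clotting, so serum values partly reflect platelet count and handling. That could appreciably blur an association with circulating PAI-1, although creating a false one would require those factors to track outcome. I would check platelet count, site and processing time, and describe the result specifically as serum PAI-1.

Could pooling be the hidden mistake? Sampling precedes dosing and allocation is random, so sarilumab cannot have altered the markers and should be balanced across their levels. It would take a large treatment-by-marker interaction to overturn a pooled association. That seems unlikely, and the allocation records let me check it.

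More plausibly, a marker could simply identify patients who are already ventilated. It would still be prognostic, but might add little to bedside assessment, which I can test using the clinical records.

I would therefore proceed with pooling. I'd prespecify mortality as primary, define improvement, distribute samples randomly across plates, and fix rules for out-of-range values and medians before linking outcomes. After comparing sampled patients with the full trial, I'd plot survival to day 60 by median group and fit Cox models, first unadjusted and then adjusted for arm, baseline respiratory support, age, sex, major comorbidity and steroids. For improvement to day 29, I'd use cumulative incidence and Fine–Gray models with death as a competing event. I'd also model log concentrations continuously, correct for testing four markers, check proportional hazards, and treat interactions with sarilumab as exploratory.

I would call a marker prognostic if high values accompany more deaths, with less improvement as supporting evidence. If that persists after adjustment and improves a clinical model containing CRP, it adds useful information, pending external validation. It would not establish causation or identify who benefits from sarilumab.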